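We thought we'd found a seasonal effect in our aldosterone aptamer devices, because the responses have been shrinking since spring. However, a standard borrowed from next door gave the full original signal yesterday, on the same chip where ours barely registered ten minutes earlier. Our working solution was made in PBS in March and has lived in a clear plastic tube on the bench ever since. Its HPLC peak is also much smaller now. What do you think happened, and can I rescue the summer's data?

Your working solution has almost certainly lost most of its aldosterone. The borrowed standard shows that the chip works, and HPLC independently confirms the loss. Months in warm, lit buffer make degradation likeliest, with adsorption to the plastic or microbial growth possibly contributing. New HPLC peaks would support degradation, though their absence wouldn't exclude it.

Make a fresh stock from solid, around 1 mg/mL in ethanol or DMSO, and keep aliquots in amber glass at −20 °C or below. Dilute into PBS on the day, match the solvent in your blanks, and check against next door's standard.

The summer's data are only partly recoverable. Comparisons between devices tested on the same day with that solution remain useful, but absolute sensitivities, affinities and detection limits don't, and the seasonal claim should go. Unknown samples may be salvageable from their raw signals using a fresh calibration, if your devices reproduce well enough and the March calibration agrees with it.

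Freeze the old solution now and quantify it by HPLC against fresh standard. If you have dated chromatograms from the summer, you can estimate the doses actually delivered, labelled as estimates. I wouldn't fit a decay curve through just March and today, or use the shrinking responses to correct themselves. Repeat the few experiments your conclusions depend on.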